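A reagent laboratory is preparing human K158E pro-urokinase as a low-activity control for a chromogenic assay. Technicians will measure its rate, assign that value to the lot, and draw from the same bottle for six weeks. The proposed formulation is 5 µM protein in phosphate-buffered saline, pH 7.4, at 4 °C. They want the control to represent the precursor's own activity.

The bottle holds micromolar urokinase for weeks with no inhibitor.

1. Why does that matter for a plasmin-resistant variant? Urokinase apparently still cleaves after Glu158, so the control would increasingly report two-chain activity.

2. How should technicians handle it? They should formulate it with 10 mM benzamidine, strip this reversible inhibitor from one aliquot by size exclusion right before each run, and test that aliquot promptly.

3. Can they then claim six weeks of stability? They cannot yet, because evidence for the cleavage is limited and prolonged protection is unestablished. They must check weekly rates against the fresh lot's value.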